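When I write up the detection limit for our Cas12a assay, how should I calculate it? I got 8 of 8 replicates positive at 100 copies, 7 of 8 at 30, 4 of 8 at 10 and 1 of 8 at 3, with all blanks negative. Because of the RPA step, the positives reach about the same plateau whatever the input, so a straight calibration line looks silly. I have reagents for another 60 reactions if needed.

Use the fraction of replicates detected, and report the input that gives 95% detection (LoD95). Your data put that at roughly 50 copies per reaction, with wide uncertainty. You're right to drop the calibration line, since RPA saturates and the usual three standard deviations divided by slope doesn't apply.

I'd finish it this way:

1. Fix the rule for a positive before running more, for example a signal above the blank mean plus three standard deviations at a set read time. Apply it to every run.

2. Spend the 60 reactions on 20 at 50 copies, 20 at 100, 10 at 30 and 10 blanks. That concentrates the data where detection becomes reliable, and gives you a fallback if 50 narrowly fails. Spread them over three days, with fresh dilutions of a well-quantified stock in low-bind tubes with carrier nucleic acid.

3. Fit a probit regression of detection against log10 copies, using all the counts except the blanks. In R, use glm with a binomial family and probit link, then dose.p from MASS with p = 0.95. Calculate the confidence interval on the log scale and convert back.

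4. Plot the hit rates with the fitted curve, and give the raw counts, including blanks.

If you'd rather avoid a model, report the lowest level that gives at least 19 of 20 positives. This is widely accepted, though it limits your claim to a level you tested. Without further runs, you can say that 100 copies was the lowest level detected in all eight replicates, but 8 of 8 is compatible with a true detection rate as low as 63%.

For the paper, you could write: "The LoD95, estimated by probit regression, was X copies per reaction (95% CI Y to Z)." Specify that this means copies entering the RPA, along with the input volume, template type and matrix. If the standards were in buffer, the limit in real samples needs its own check.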